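Seeing less zinc in mutant seedlings than in their neighbours, you might blame the mutation alone. But some premixed plant media contain citrate, a metal binder missing from the standard recipe, and without it the two can look alike. Sharing a plate doesn't cancel this, because the genotypes respond differently. A purchased supply can bring along a treatment that nobody ordered.

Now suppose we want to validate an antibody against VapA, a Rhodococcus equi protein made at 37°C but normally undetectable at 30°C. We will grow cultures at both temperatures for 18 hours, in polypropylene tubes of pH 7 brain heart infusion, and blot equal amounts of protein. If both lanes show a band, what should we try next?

Our negative control depends on a product chosen by its catalogue name. Properties that the name leaves out can affect one side of a comparison more than the other. Here the tube stands where the premix stood, although it narrows a difference instead of creating one. The cool culture may really contain VapA, and we could discard a good antibody for finding it.

Some plastic tubes raise vapA mRNA about seventyfold over glass at 30°C, and even lots of one product differ. Nobody knows why, so unlike the botanist, we have no ingredient to omit. Regrow everything in glass, starters included. Dilute to an OD600 of 0.1, with 3 ml per loosely capped 16 mm tube, and blot again. The 30°C band should disappear if the tubes were responsible. Return to plastic only with a lot that matches glass at 30°C.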